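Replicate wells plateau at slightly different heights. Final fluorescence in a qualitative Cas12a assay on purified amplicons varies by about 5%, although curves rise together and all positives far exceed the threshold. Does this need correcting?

No, a 5% spread in plateau height is normal and needs no correction. The plateau mostly reflects how much reporter is in each well and how the instrument reads that position, so small differences in volume, bubbles or optics easily explain it. Curves that rise together show that the reactions are behaving alike, and your calls are unaffected.

Keep the same threshold and controls, and carry on. It would only deserve another look if positives began drifting towards the threshold, replicates started rising at different times, or the negatives crept up.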